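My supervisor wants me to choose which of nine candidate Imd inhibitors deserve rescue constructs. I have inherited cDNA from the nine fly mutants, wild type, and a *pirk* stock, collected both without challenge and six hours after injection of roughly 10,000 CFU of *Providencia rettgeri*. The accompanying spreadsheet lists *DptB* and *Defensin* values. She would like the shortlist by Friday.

I can't eliminate anything using those columns. Diptericins may entirely miss a lost inhibitor after this challenge. *Defensin* changes its pathway dependence with the stimulus, and here its Toll input could conceal a Relish-only repressor.

I'll rerun the cDNA for *Attacin D*, which is Imd-specific in this infection and has room to increase. Candidates reproducibly above infected wild type by 2^(−ΔΔCt) will make my shortlist. Since labs disagree about these readouts, I'll first check that *pirk* comes out high. Otherwise, I'll need another transcript or a milder infection before rejecting candidates.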